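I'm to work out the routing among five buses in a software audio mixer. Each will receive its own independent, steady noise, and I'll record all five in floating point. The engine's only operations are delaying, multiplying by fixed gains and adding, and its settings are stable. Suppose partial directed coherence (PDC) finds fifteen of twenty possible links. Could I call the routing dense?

A hidden common driver would be most people's first thought, but the sources are independent and every bus is recorded.

What gives me pause is getting so many links from a model of predetermined form. Anything it cannot express may leak into its coefficients. With PDC, a few nonlinear couplings can scatter false links everywhere, surviving phase shuffling, probably because innocent channels serve as substitutes. Accounts conflict, so with a distortion stage I'd check against a nonlinear measure, remembering that it can miss band-specific coupling.

Here, though, there is no such input to substitute for. Delays, gains and sums are exactly what an autoregressive model contains. I'll select its order by the Bayesian information criterion and test against at least 100 phase-randomised surrogates, as usual. If fifteen links pass, far more than the one or so expected by chance at 5%, I'll report dense routing.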